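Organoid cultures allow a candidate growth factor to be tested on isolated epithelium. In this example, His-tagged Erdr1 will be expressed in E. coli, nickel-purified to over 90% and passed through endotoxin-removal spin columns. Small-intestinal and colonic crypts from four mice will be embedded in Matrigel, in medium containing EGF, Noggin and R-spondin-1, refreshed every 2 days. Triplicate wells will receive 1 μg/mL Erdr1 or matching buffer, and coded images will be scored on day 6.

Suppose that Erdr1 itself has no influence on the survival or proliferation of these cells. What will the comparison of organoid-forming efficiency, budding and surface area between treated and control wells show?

A protein made in E. coli brings traces of bacterial material, especially endotoxin, which the matching buffer lacks. Could that alter organoid growth by itself? After removal columns, a typical residue is roughly 0.1–1 endotoxin unit per microgram of protein, which at this dose gives about 0.01–0.1 ng/mL. That might register in sensitive macrophages, but these cultures are essentially epithelium, which responds weakly to lipopolysaccharide. Changing organoid growth generally takes concentrations thousands of times higher, so even fairly poor removal leaves a wide margin. Other bacterial proteins total less than 100 ng/mL, divided among many species, and are unlikely to add to the strong growth stimulus from EGF, Noggin and R-spondin-1. Changing the medium every two days also limits any accumulation.

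Treated and control wells should therefore show essentially the same organoid-forming efficiency, budding and surface area on day 6. Small-intestinal and colonic cultures will differ from each other, and values will scatter between wells and mice, but paired comparisons across the four mice should reveal no consistent effect of the Erdr1 preparation.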